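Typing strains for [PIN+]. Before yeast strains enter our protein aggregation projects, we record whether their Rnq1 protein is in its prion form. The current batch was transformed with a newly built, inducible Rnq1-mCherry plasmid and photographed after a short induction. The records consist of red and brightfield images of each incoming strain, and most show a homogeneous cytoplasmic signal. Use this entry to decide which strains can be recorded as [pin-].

A homogeneous signal arises when there are no aggregates, but also when most of the light comes from molecules unable to join them. Sup35NM-mCherry usually looks homogeneous in [PSI+] yeast, probably because cleavage leaves soluble fluorescent products. That evidence does not cover Rnq1, so this plasmid may work, but it needs its own test.

1. Express it in known [PIN+] and [pin-] strains under the batch conditions. Only visible foci in the positive show that it can detect existing aggregates.
2. If the positive is homogeneous, mark the batch unresolved and repeat with Rnq1-GFP, including both controls. A bright reporter can still miss aggregates.
3. Once the controls differ clearly, compare each strain's share of cells with foci against them. Keep induction short to limit aggregation caused by overexpression.
4. Verify assignments by semi-denaturing agarose electrophoresis of Rnq1, which does not rely on the tag.
5. To diagnose a failed reporter, run unboiled control lysates on SDS-PAGE and scan for fluorescence. Dim wells and bright fragments in the positive, relative to GFP, suggest cleavage.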